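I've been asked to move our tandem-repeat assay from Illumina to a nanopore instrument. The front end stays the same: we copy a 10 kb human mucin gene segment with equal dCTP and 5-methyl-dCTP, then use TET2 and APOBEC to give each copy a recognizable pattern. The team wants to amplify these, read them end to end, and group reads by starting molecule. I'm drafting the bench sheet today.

Changing sequencers doesn't remove the long PCR, where standard dNTPs may leave me almost nothing to load. I'll write 5-methyl-dCTP into that step too, since it can restore amplification without disturbing the patterns. My sheet will specify 100 µM alongside 100 µM dCTP, 200 µM of every other dNTP, and a long-range polymerase handling both uracil and methylated nucleotides. Experience with this is slight, so I'll compare full-length yield against an ordinary mix. I'll also check basecalling on a small run, because the artificial methylation may affect it.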